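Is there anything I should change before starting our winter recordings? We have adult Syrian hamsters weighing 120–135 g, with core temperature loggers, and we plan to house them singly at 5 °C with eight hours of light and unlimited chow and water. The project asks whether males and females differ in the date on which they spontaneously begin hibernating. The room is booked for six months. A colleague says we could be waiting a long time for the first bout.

Keep your plan. Plentiful food becomes a problem when you need hibernating hamsters quickly, because onset takes around three months, whereas stepping rations down after cold acclimation brings it to about one. However, spontaneous onset is what you are measuring, and restriction would replace it with a date you imposed. Your booking allows for the wait. Feed freely, log temperature at least every 90 minutes, and check torpid animals' breathing daily under your approved welfare limits. Then compare time to first deep torpor between the sexes, treating animals that never start as censored.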